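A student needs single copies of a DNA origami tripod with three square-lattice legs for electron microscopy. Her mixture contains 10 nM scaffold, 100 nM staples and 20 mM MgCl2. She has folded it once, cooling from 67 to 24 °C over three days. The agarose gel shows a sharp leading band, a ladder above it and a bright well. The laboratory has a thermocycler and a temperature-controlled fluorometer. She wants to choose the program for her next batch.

**1. The usual response is to lengthen the ramp, which mostly adds time after folding has ended. Why might that make her gel worse?**

Even complex multilayer designs can fold in 1–4 hours within a narrow window, sometimes above 60 °C. Square-lattice packing does not imply slow or cool folding. Further warm incubation appears mainly to add multimers and aggregates, probably because finished structures associate in the mixture.

**2. How should she find the temperatures and times that matter?**

She should follow folding by light scattering. Free staples scatter little, but binding them roughly doubles the scaffold's mass, so intensity rises.

She loads her ordinary mixture into the fluorometer and sets excitation and detection to the same wavelength, around 350 nm, correcting any monochromator offset. After denaturing at 65–67 °C, she cools in 1 °C steps, recording for about 30 minutes at each. Early high readings may be bubbles. The steps with large rises define the window, and the time to plateau sets each dwell. Fast steps need 10–30 minutes, while those still climbing need about an hour. She must use slow cooling data, since melting occurs higher and fast cooling shifts the apparent window downward.

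**3. What should she run, and how should she judge it?**

She programs 15 minutes at 67 °C, steps through the window, and cools quickly to 4 °C with no slow tail. If measurement is impossible and her design has no established window, she can step from 65 to 58 °C at 30 minutes per degree, although this would miss a design that folds lower.

Scattering cannot distinguish monomers from aggregates, so she inspects the leading band, slower bands and wells, and images extracted monomers. Incomplete folding calls for revisiting the window and dwells. Abundant multimers call for less warm time below the window. The evidence is qualitative and covers few designs, so others may need longer.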